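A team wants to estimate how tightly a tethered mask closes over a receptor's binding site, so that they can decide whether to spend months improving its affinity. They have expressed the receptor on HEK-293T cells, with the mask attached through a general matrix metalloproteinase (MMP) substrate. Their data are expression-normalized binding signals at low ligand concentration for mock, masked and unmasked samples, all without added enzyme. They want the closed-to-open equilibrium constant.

Define leak as L = (undigested − mock)/(unmasked − mock). With closed-to-open constant K, an intact receptor is available a fraction p = 1/(1 + K) of the time. If a fraction c has already lost its mask, then

L = c + (1 − c)p.

The obvious estimate, K = 1/L − 1, therefore assumes c = 0. But HEK-293T expresses MMP-2, -11, -15, -16 and -17, which can drive c close to one, making even an excellent mask appear weak. Marimastat shrinks c without eliminating it, and the apparent K can never exceed 1/c − 1.

To remove that term, repeat the measurement in a sequence-verified clone lacking all five genes, after confirming normal production of unmasked receptor. Estimate p independently with a length-matched linker for 3C protease, which the host lacks.

Support for the knockout is limited and laboratories report differing outcomes, so verify that c is negligible. The two linkers should give equal leak, and a western blot should show no lower, cleaved band before digestion. Only then calculate K and decide whether the mask needs improving.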